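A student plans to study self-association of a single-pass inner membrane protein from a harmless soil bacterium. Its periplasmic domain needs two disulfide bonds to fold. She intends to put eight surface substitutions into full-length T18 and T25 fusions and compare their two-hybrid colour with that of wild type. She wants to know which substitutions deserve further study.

**1. When is a full-length construct a poor choice for this kind of screen?**

It is a poor choice when the wild-type domain interacts by itself in the cytoplasm, and some mutants lose that signal while remaining positive in the whole protein. E. coli MreC behaves this way. Its candidates are therefore picked with the anchorless domain, then immunoblotted and retested by crosslinking at full length.

**2. Which feature of the student's protein decides her format?**

Its fold depends on disulfides. These form in the periplasm and generally do not form in the reducing cytoplasm of the reporter strain. Even her wild-type domain may fold poorly there, leaving no sound baseline against which to recognise an interaction mutant.

**3. What should she do at the bench?**

She should preserve native topology, with both tags on the cytoplasmic end and each substitution in both partners. She can spot BTH101 co-transformants on selective X-gal and IPTG plates at 30°C, beside wild type and empty vectors. She should proceed with her full-length fusions and follow up the variants that lose colour.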